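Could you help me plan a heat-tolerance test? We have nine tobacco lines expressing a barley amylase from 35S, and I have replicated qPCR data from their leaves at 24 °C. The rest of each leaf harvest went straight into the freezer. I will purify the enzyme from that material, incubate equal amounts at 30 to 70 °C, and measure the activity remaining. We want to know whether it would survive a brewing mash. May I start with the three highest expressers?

A hasty answer would send you off to repeat the qPCR on heated plants, which would rank your lines under conditions your source leaves never experienced.

That precaution belongs to experiments in which living plants face the stress. A 35S-driven transcript can then decline during treatment and mask real protection, so one measures it with and without stress and selects on the stressed level. Your heat step acts on purified protein. The amount available was fixed when you froze the leaves, and your RNA data describe that same harvest.

Go ahead with your three lines. Identify them by the lowest average difference between transgene Ct and mean reference Ct. Because transcript abundance only roughly predicts protein yield, check a small preparation from each, and process wild-type leaves alongside to reveal any tobacco amylase that copurifies.

Then heat equal amounts of enzyme in the same buffer for a fixed time, using replicate preparations. Cool them, assay them at one common temperature, and divide each activity by that of its unheated aliquot.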